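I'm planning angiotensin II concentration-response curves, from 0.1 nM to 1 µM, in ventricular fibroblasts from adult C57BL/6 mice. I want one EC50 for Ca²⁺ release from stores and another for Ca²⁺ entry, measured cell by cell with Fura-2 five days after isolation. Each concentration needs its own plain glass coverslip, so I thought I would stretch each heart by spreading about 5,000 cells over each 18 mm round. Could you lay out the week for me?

The natural first move is to spread the cells thinly, which gives plenty of coverslips and easy outlines. But your plan starts at about 20 cells/mm². Grown sparsely on glass, these fibroblasts are myofibroblast-like by day 5, release less Ca²⁺ in response to angiotensin II and show no measurable entry, leaving you no entry curve to fit. You need more than about 300 cells/mm² where you image, and a small patch is enough.

1. On the day of isolation, put one heart's ventricular non-myocytes in a 25 cm² flask in medium 199 with 10% fetal calf serum, 0.1 µM insulin and antibiotics. Change the medium after two hours.
2. After 24 hours, trypsinize, wash and resuspend at 1,000 cells/µL.
3. Place 10 µL on each dry coverslip, keeping the drop within about 6 mm across. This step matters most. Starting density is attached cells divided by πd²/4, where d is the drop's diameter, so you get roughly 350 cells/mm² if all attach.
4. Allow 1–2 hours in a humidified incubator, then add 1–2 mL of medium.
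5. At least 24 hours before imaging, replace the serum with 0.01% bovine serum albumin.
6. On day 5, load 5 µM Fura-2 AM for 30 minutes at room temperature. Choose fields away from any sparse rim.
7. Apply that coverslip's angiotensin II concentration in Ca²⁺-free solution with 300 µM EGTA to record release. Restore 2 mM Ca²⁺ to record entry. Include a vehicle coverslip.
8. Count nuclei and use fields of matching density at every concentration, since uneven density could pass for an effect of dose.
9. Fit the baseline-subtracted release and entry amplitudes separately against log concentration.

If cells run short, test fewer concentrations per heart or use more hearts, and keep 10,000 cells in every drop.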